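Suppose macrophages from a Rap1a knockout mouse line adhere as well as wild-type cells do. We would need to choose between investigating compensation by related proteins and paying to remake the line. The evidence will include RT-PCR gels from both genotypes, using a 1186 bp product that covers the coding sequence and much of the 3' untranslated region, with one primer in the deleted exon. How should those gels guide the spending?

The choice depends on whether parental transcript survives, so begin with what makes a band.

Reverse transcription copies RNA regardless of its locus, and PCR amplifies templates bearing both primer sites. For mouse Rap1a, three loci supply such RNA: the parent and two transcribed retrocopies, which are spliced messages reinserted into the genome. Call their contributions P, C1 and C2.

The wild-type band contains P + C1 + C2, all migrating together. Deleting a primer site from the parent sets P to zero and leaves C1 + C2. A successful knockout and a failed one therefore both give a band, and treating that band as failure could mean replacing a sound line.

The usual precautions remove neither remaining term. DNase and no-RT controls deal with DNA, whereas these terms come from RNA. Junction-spanning primers also accept the copies, which inherited the spliced junctions.

What separates P from the rest is its sequence, which leads to this procedure.

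1. Search mouse assemblies with the spliced mRNA, align the intronless matches, and record where they differ from the parent.
2. Amplify cDNA from both genotypes, with no-RT controls.
3. Split each product and treat one portion with NlaIV. Only P is cut, giving 213 + 973 = 1186 bp.
4. Treat pure parental product identically. It must cut completely for the other lanes to be interpretable.
5. Run treated and untreated portions side by side, and confirm that wild type yields both fragments.
6. Score the knockout for those fragments. A parental strand paired with a copy strand can resist cutting, so the cut fraction is not an exact measure of P. Clone and sequence any borderline product.

If parental fragments appear in the knockout, check for contamination, misgenotyping and incomplete deletion before ordering new mice. If only the copies remain, keep the line, check for exon skipping with primers outside the deletion, and, if that is excluded, fund the compensation experiments.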